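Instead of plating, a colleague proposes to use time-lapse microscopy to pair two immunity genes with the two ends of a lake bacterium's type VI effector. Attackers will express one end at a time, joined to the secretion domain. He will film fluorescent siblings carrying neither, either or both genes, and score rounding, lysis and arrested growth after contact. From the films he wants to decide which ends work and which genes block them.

The films can establish a pair wherever damage occurs and only one gene prevents it. Their weakness is that every target is a sibling. In Aeromonas competitions, one functional, secreted domain causes no detectable harm to kin lacking immunity. How widespread that is remains unknown, so healthy cells on film call for a further test.

For any end without a visible effect, he should verify secretion and express the domain in a second species, sending a wall enzyme to the periplasm and including the secretion domain alone as a control. If that is harmless too, he should check expression and withhold judgment.

If it is toxic, he should repeat the immunity comparisons in that species with stronger induction and an attacker cleared of its other antibacterial effectors. Otherwise, he could be filming damage from any of them. Secretome comparison with a secretion-deficient mutant helps identify them, and the cleared attacker should kill only once the full effector is restored.

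He should proceed with filming, and add this follow-up before calling either end inactive.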